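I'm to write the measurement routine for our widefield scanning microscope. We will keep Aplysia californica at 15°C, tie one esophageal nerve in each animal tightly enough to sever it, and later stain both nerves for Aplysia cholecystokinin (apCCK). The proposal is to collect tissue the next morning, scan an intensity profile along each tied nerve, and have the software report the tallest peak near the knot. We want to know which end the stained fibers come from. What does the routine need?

First I need to move the collection day. The animals should live three days after surgery, since practical experience suggests that nothing will have changed the next morning and that day two is unreliable.

A peak finder is also the wrong tool. In this nerve, apCCK staining falls between the buccal ganglion and the knot, while the gut side neither brightens nor fades detectably. My software could find no peak in a perfectly informative specimen.

To measure a fall I need a reference, so I'll scan the intact partner too, stained alongside and imaged with the same illumination, exposure and gain. Automatic brightness scaling stays off. The routine will average pixel intensity on each side of the knot, then divide each average by that of the matching stretch of intact nerve.

I expect a ratio below one on the ganglion side and near one on the gut side. The stretch that fades is the one separated from its cell bodies, so this pattern puts the source of most stained fibers toward the gut. I'll have the routine report both ratios, and we'll confirm the source by backfilling toward the gut.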